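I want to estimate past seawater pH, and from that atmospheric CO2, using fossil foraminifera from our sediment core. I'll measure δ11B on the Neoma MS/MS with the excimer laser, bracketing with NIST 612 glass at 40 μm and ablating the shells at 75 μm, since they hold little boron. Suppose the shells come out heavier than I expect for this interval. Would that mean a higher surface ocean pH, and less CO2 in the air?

The usual move is to open the beam on the shells alone and convert the ratio straight to pH, but that assumes the glass corrects equally well at any beam size. On a Neoma MS/MS with a nanosecond laser, carbonate δ11B rises when the sample beam is wider than the glass beam. That inflates pH and lowers calculated CO2, so my settings could produce the very story I'd be telling.

Nor could I call a heavy value conservative. Neptunes show a fall, and a plasma-loading model predicts one, but that is the wrong direction to expect here.

I need the signal, so the glass should go up to 75 μm too, with the same fluence and repetition rate as the shells. I'll aim for at least 40 mV or so of 11B, where reproducibility is typically better than 1‰. Units and tuning can differ, so I'll also run a homogeneous, boron-rich carbonate standard as an unknown.

Once that agrees with its accepted δ11B within uncertainty, I'll calculate pH and CO2, using only shells measured with matched beams.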